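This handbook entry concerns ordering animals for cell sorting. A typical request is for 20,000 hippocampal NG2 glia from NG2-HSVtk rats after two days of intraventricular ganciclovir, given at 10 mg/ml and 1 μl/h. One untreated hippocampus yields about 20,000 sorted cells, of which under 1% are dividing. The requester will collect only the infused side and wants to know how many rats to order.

1. Calculate the dose, because it sets the pace of depletion. Here, 10 mg/ml × 1 μl/h × 24 gives 240 μg daily, a high dose.

2. Budget for under 1% survival at two days. Although the drug targets dividing cells, each death prompts neighbors to divide, which appears to draw in nearly the whole population within that time. Even a compromise of 30% survival would overstate the yield dozens of times.

3. Divide the target by the expected yield. Each rat supplies fewer than 20,000 × 0.01 = 200 cells, so the request needs over 100 rats and should be redesigned.

4. Offer collection at 24 hours if that suits the question. Roughly 15% survival gives 3,000 cells per rat, or about seven rats. Allow spares, since this stage is highly variable and the tissue is already inflamed.

5. Run a pilot before ordering, because depletion has been inconsistent across laboratories. Count cells carrying both NG2 and Olig2, as NG2 alone also marks pericytes and debris.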